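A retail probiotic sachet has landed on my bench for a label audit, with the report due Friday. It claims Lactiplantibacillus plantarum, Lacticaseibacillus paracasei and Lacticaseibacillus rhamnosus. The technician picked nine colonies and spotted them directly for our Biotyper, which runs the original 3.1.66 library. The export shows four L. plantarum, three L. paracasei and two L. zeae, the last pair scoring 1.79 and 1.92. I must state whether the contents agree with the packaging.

A rushed report would say that L. rhamnosus is missing and an undeclared species is present, and both claims could be false. Directly spotted probiotic colonies that this library names L. zeae at 1.7–2.0 are most often L. rhamnosus, and here the label supports that reading. I should not dismiss it because it has plenty of reference spectra. It can fail to match them.

My priority is therefore L. rhamnosus PCR on that pair, with primers that exclude L. casei and L. zeae. My controls will be L. rhamnosus, which must amplify, and L. casei, L. zeae and L. paracasei, which must not. The pattern is only thinly documented, so I will verify positives by an independent assay. If the DNA is amplifiable but negative, L. casei and L. paracasei assays come next, then housekeeping gene sequencing.

Even then, nine picks cannot establish absence. For 95% detection of a species making up fraction p of colonies, I need ln(0.05)/ln(1−p) random picks, or 29 at 10%. I would also run PCR on pooled colonies and the sachet contents.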